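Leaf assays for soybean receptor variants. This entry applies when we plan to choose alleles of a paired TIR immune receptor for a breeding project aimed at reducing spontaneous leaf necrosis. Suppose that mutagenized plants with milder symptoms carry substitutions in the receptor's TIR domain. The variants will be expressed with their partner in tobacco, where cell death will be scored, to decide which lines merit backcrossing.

A TIR substitution can silence the isolated domain while leaving the complete receptor pair able to kill tobacco cells. This is true of A38V and L101F in Arabidopsis RPS4, both recovered from suppressed plants. The value of testing both formats has not been established for soybean, so begin with step 1.

1. Express the wild-type TIR region alone with a GFP tag, using RPS4 residues 1–250 as a guide. It must cause death for a loss to be measurable. Otherwise, use only full-length constructs.
2. Test each variant in that fragment beside wild type, because the pair alone may let candidates slip through.
3. Include a known neutral change if available. If it fails too, fragment results cannot classify variants on their own.
4. Coexpress each complete variant with its activated partner, since this tests the intact receptor.
5. Immunoblot both formats on day two to rule out poor accumulation, and score on day three.
6. Record fragment-only failures as loss of the domain's autoactivity, leaving inheritance tests to establish any effect on necrosis. Backcross these lines along with those that fail at full length.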